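Dear Tomas,

Reporter cells are meant to reveal protein aggregates in brain extracts by growing fluorescent clumps. Yet extracts containing aggregates can score negative, possibly because the clumps grow too slowly to keep up with cell division. Staining the brain itself reveals the miss.

Likewise, a standard test for enzymes that activate amino acids requires their reaction to run backwards. A working enzyme can appear dead, probably because it hardly reverses. Trapping the forward product uncovers it. Both tests demand something beyond the activity being sought.

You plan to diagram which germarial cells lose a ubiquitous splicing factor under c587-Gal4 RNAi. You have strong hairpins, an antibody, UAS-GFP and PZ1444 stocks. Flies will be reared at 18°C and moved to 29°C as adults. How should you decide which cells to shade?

Any map traced from a proxy omits cells that fail the proxy's additional demand. For GFP, the counterpart of fast growth or reversal is accumulating to visibility, which probably takes more Gal4 than silencing does. A tracing would shade too little.

With c587, expect depletion in cap cells as well as the GFP-positive escort and early follicle cells, despite cool rearing. So shade from antibody staining, on your exact schedule. Identify cap and escort cells using PZ1444, shape and position. For each type, divide background-subtracted knockdown intensity by that of the same type in controls, and confirm the map with an independent hairpin.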